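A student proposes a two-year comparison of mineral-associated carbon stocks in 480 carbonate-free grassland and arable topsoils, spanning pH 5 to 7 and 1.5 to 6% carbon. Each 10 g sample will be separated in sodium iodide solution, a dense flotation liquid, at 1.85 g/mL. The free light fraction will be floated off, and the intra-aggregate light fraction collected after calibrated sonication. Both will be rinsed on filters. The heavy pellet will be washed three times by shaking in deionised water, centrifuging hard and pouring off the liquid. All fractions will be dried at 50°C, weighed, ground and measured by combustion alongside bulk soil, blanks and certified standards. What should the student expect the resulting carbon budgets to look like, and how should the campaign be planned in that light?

Start with what the heavy fraction experiences that the bulk soil does not. It is soaked in concentrated sodium salt, sonicated and washed in pure water, and every liquid is thrown away. Carbonate cannot upset the comparison because there is none, drying at 50°C should lose little carbon, and iodide brings no carbon of its own. Leftover salt could add weight, but that largely cancels when you multiply fraction mass by carbon concentration.

The sodium is harder to dismiss. It will displace much of the calcium that holds clay and organic matter together. While the solution is concentrated, the clay stays flocculated, but as washing removes the salt, sodium-saturated clay tends to disperse and organic matter dissolves. The second and third washes may therefore come off brown or cloudy. Hard centrifugation will recover much of the clay, but not the finest colloids or the dissolved carbon, and these come largely from the very pool you want to measure.

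Would that loss cancel between land uses? I would not count on it. Grassland and arable soils often differ in liming, pH and carbon loading, all of which affect how much is released. Nor would good mass recovery reassure me, since the lost material is light in weight and rich in carbon, and residual salt can mask it. Blanks and certified standards will look fine throughout.

So expect the fractions to sum to less carbon than the bulk soil, with mineral-associated carbon underestimated. I am fairly confident of the direction. A shortfall of around a tenth, sometimes more, would not surprise me, but the size is a guess and a bias between land uses remains a risk.

Before committing the 480 samples, run about a dozen spanning both land uses and the pH and carbon ranges, measuring carbon in the spent iodide and each wash with matrix-matched standards. If the loss is appreciable, as I expect, collect and measure those liquids throughout the campaign and report their carbon as a separate mobilised pool, since its origin cannot be assigned with certainty.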